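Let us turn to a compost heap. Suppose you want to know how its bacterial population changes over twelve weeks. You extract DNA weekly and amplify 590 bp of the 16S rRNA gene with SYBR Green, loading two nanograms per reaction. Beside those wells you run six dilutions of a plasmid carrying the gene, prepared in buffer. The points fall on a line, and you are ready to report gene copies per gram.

Reading from that line assumes that both kinds of well multiply their target equally fast. Yet the plasmid wells are nearly empty of DNA, and long amplicons can copy poorly under those conditions. Slow standards make the compost look richer than it is, often severalfold, and their line can still look perfectly acceptable.

So you supply background DNA to everything. Pick a carrier your primers cannot amplify, such as salmon sperm DNA, and put it in the shared master mix at 0.05 nanograms per microliter. That is one nanogram in a twenty microliter reaction. Make sure it leaves your blanks negative, which matters especially with bacterial primers.

Next, examine the individual curves. Give LinRegPCR the unsubtracted fluorescence, let it set baselines, and fit log10 signal against cycle across four to six exponential cycles. Percent efficiency equals 100 × (10^slope − 1). Standards and compost should coincide, between 70 and 110 percent.

Only one laboratory's work supports this, and some reagents do not respond, so try yours with and without carrier.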